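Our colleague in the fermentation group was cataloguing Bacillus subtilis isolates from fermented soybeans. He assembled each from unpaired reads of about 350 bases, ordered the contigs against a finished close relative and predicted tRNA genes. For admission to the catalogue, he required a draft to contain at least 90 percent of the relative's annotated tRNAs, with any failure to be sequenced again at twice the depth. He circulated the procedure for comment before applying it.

This rule is likely to reject sound drafts and pay for runs that cannot rescue them. Repeats longer than a read break contigs, and the whole repeated locus can be missing from the final sequence. Ordering may then discard short contigs that contain too few genes to place. Since many tRNAs lie in arrays or with rRNA operons, a nearly full-length draft can lack a large share of them. In E. coli K-12 the loss is about half, but that fraction comes from one strain background and one pipeline, so he needs his own estimate for Bacillus.

He should build the criterion in five steps.

1. Run the same tRNA predictor on the finished relative, which separates differences in annotation from losses in assembly.
2. List its tRNAs in rRNA operons and in repetitive tandem arrays about 350 bases or longer, counting each gene once. Then calculate the expected count as the reference total minus all the listed genes. Keep no representative copies. This choice matters most, because assuming that one copy of each survives sets the target too high. The result is approximate, as a few genes do get through.
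3. Compare the listed loci with the actual contig breaks, and take off the list any that assemble intact and are placed.
4. Put several trusted assemblies through exactly the same process, and centre the acceptance window on their median, with a margin beyond their spread. Record whether the scan covers all contigs or only the ordered sequence.
5. Align outliers to the relative before resequencing. Shared losses at repeat breaks are normal, whereas an isolated tRNA absent from unique sequence should be followed up.

He should drop the automatic rerun and look at contig number when judging depth. Another assembler or paired reads would require recalibration, and reads spanning the repeats should recover nearly the full count.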